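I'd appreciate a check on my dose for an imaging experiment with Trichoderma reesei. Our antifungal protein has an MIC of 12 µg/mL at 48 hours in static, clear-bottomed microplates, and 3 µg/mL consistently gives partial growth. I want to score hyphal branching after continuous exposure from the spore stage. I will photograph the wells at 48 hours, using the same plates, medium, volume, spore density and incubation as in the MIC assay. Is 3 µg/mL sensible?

The usual choice is a partly inhibitory concentration read straight from the plate curve, and here that is right. Use 3 µg/mL.

That choice becomes unreliable when people take a static plate MIC into strongly shaken flasks and add the protein at inoculation. There, even about a sixtieth of the MIC can prevent growth, so they need a fresh titration extending well below a hundredth. How widely that happens is uncertain. Your cultures, however, stay in the very conditions in which you measured the response, down to the readout time. Your existing curve already tells you what this dose does.

Set up wells at 3 µg/mL with matching buffer controls, and repeat with at least three independent spore preparations. Add 1.5 and 6 µg/mL if you want to see whether branching varies with dose. Read absorbance before imaging to confirm the usual inhibition. Then photograph fields where individual hyphae can be traced, selecting them by the same rule in every well, and count branches per unit length with the treatment labels hidden.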